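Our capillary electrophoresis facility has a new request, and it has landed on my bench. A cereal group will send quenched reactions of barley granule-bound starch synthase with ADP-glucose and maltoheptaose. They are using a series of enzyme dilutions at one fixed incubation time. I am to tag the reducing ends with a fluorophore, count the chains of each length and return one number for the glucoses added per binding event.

Each fluorescent peak counts chains that reached a given length, whether they got there in one visit to the enzyme or several. To infer visits, I need to know how readily each released product is picked up again.

That makes their choice of sugar awkward. This enzyme looks distributive on short chains, then becomes about three times faster and apparently processive at eight glucoses. Their seven-unit acceptor turns into a better substrate after one addition, so an equal-rate calculation would count quick recapture as retention. A single number would also blur two behaviors.

I'll ask for dilution series on maltononaose and maltotriose, spanning low conversion to just short of donor depletion, plus initial rates on each available length at equal, subsaturating molarity. Those rates become k in dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with c the molar amount at length n. I'll match simulation to trace by glucose incorporated and look for an unexplained early tail.

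The evidence for the switch is indirect, so I'll check where the maltotriose products pile up and report each acceptor separately.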